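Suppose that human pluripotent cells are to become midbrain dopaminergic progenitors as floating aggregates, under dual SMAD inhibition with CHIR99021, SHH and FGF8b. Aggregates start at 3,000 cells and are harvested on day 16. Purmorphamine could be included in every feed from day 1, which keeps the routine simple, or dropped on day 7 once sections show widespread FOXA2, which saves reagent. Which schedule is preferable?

The second schedule lets an early sign of progress decide when a treatment is finished. Such signs overstate success whenever the goal has further requirements, because those can fail while the sign stays bright. In gene correction, a fluorescent reporter with its own promoter can mark many cells that make almost none of the corrective protein. It shows only that the DNA has arrived.

FOXA2 likewise shows ventral character without establishing midbrain identity. In conventional human cultures, FOXA2, LMX1A and OTX2 can all be widespread while the midbrain marker EN1 remains low. Continuing purmorphamine can markedly raise the EN1-positive fraction without moving the other three percentages, for reasons unknown. In aggregates this is only a suspicion, but stopping early risks accepting incompletely patterned tissue.

Start with the first schedule, using 2 µM purmorphamine and 100 ng/mL SHH from day 1 to day 16. In at least three differentiations, include matched aggregates that lose only purmorphamine on day 7. Harvest them together, and keep whichever schedule consistently gives more EN1/LMX1A double-positive cells among all nuclei while preserving FOXA2 and OTX2.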